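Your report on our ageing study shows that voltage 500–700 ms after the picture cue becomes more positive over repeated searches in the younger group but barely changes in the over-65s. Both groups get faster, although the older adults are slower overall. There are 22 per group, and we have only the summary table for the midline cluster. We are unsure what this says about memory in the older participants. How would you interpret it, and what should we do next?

The likeliest reading is that the older adults have a weaker brain response to picture repetition. Repeated pictures usually evoke a more positive voltage as they are recognised, and this effect often shrinks with age. That could reflect less detailed recollection. However, picture cues can also evoke a negative slow wave that fades with repetition, so the younger group's rise may be a shrinking negativity. Neither reading establishes impaired memory in the older adults or tells us about effort. Their faster searches show that they do benefit from repetition.

Their response may also simply come later and miss the window, or lie over different scalp sites and be diluted in the cluster. Noisier recordings could hide it too. The table can't separate these possibilities.

First, check that the group by repetition interaction was tested, since a significant change in only one group doesn't show that the groups differ. With 22 per group, look at its confidence interval too. Compare the speeding as a percentage, to allow for general slowing.

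Then ask whoever holds the recordings for individual amplitudes, trial counts, waveforms and scalp maps, out to 1000 ms if the search display allows. View Fz, Cz and Pz separately in each group to distinguish a frontocentral negativity from a parietal positivity, and check whether the change carries over from the earlier N2 or N400. A delayed or displaced effect calls for an exploratory analysis at that time or site, while one that is small throughout clean recordings supports a real reduction.

For now, report that both groups improved, with voltage becoming more positive in the younger group, and leave the component unnamed. A claim about memory itself would need a follow-up with a recognition test.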